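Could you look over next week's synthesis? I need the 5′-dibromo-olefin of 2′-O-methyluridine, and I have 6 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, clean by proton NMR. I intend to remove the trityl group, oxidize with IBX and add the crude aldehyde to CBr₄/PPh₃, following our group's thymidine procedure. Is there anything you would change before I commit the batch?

Yes, benzoylate N3 while the trityl group is still on. With its base unprotected, this uridine can give mostly a very polar product that heat and time will not convert. The uracil may react with the aldehyde, though that is unproven. Take a small portion through this route first.

1. Stir with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature, then work up.
2. Detritylate for one hour in 3% trichloroacetic acid in dichloromethane with triethylsilane (3 equivalents). Wash with bicarbonate, chromatograph and confirm that the imide NH signal is gone.
3. Heat with IBX (2.5 equivalents) in acetonitrile for two hours in an 85 °C bath, behind a shield. Chill, filter and coevaporate with dry acetonitrile.
4. Premix CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane at 0 °C for 30 minutes. Add the aldehyde dropwise and stir for two hours at room temperature.
5. Work up, precipitate phosphine oxide in cold ether and chromatograph.

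Expect roughly 2 mmol from your whole batch.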